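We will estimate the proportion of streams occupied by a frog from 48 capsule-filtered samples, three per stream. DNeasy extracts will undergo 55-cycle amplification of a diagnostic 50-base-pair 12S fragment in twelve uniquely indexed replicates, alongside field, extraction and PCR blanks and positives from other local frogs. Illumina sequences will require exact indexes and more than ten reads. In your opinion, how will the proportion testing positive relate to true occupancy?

Your 48 samples represent 16 streams, each with 36 PCRs, so one stream moves the estimate by about six percentage points.

Amplification will saturate, since one molecule reaches roughly 100 billion copies in 35 to 40 efficient cycles. Read counts therefore say little about abundance, and ten reads won't exclude a contaminating molecule. If any positive PCR counts, an independent false-positive rate of 1% would flag about 30% of empty streams, whereas 0.1% would flag under 4%. However, your positive controls contribute no target DNA, unique exact indexes limit misassignment, and blanks should expose substantial contamination. Run enough blank reactions, ideally a hundred or more, to see a rate near 1%.

The tighter limit is probably template. At a rough average of 0.1 molecule per reaction, 36 reactions detect the frog about 97% of the time, but at 0.01 they manage only 30%. Extra cycles cannot recover DNA you never captured, so sparse or largely terrestrial populations may be missed.

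With clean blanks, I would expect the positive proportion to approximate true occupancy, probably falling somewhat below it, with occupancy including the reach just upstream. Confirm single-reaction positives, and use the three samples per stream in an occupancy model to estimate the shortfall.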